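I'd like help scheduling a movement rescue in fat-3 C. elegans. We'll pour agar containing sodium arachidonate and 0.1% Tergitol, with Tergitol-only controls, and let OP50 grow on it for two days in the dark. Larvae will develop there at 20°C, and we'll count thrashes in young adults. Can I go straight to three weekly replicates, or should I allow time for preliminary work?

The usual worry is that detergent affects movement, but your controls contain it too. A less obvious issue is that a substance given from outside can appear inactive merely because little gets in. When lipid is stirred into bacteria just before seeding, free arachidonic acid can fail where its methyl ester rescues, probably for reasons of permeability. The salt would be suspect in that procedure as well.

However, that warning belongs to last-minute mixing. Your salt is cast into agar with detergent, and the bacteria grow on it, taking up the fatty acid before the worms eat them. That is a separate, established delivery method, so you have no reason to change compounds or pilot an ester.

Book the three replicates. Use fresh plates and an independently synchronised population each week, score treated and control adults at the same stage, and treat each week as one biological replicate.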